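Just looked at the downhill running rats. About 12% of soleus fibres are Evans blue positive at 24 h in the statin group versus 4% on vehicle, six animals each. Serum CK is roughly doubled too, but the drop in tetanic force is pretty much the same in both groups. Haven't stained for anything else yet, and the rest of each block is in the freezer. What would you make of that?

My reading is that the statin probably increases membrane damage after eccentric exercise, with no detectable extra weakness at this time point. Evans blue and CK agree, which is encouraging, provided the difference holds with each rat as one data point and isn't driven by one or two animals.

The force result doesn't contradict that. Much of the early force loss after eccentric exercise comes from impaired excitation-contraction coupling and sarcomere disruption in fibres that never take up dye. Even if the extra 8% of fibres produced no force at all, you could easily miss that with six per group. Do compare absolute and specific force as well, since percentage drops can hide baseline weakness.

The main question is whether those fibres are dying or were only transiently leaky. I'd cut serial sections for H&E, CD68, and desmin with laminin, then match them to the Evans blue fibres. Desmin loss, hypercontraction and macrophage invasion together would indicate necrosis, whereas normal structure would favour a reversible leak. Invasion can still be sparse at 24 hours, so its absence won't settle it. Keep your most important marker in the green channel, because Evans blue fluoresces in red and far red, and count whole sections blind. Image the dye before any aqueous washes, which can leach it out.

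The other possibility is that the statin causes some damage without exercise. If you have unexercised treated tissue or pre-run serum, check that now. Otherwise, include sedentary statin and vehicle groups next time.

In that cohort I'd also measure force at about days 3, 7 and 14, with embryonic myosin staining at the earlier times and central nuclei later. More regeneration and slower recovery would support real additional fibre loss, while similar regeneration and recovery would point towards resealing. For now, I'd describe it as increased sarcolemmal permeability.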